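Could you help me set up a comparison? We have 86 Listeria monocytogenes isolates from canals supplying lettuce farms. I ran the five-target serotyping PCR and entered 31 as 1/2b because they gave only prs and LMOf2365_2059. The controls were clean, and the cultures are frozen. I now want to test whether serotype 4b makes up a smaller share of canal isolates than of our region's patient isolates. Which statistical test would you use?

Ordinarily you would run Fisher's exact test on those counts, but they may understate 4b. Your "1/2b" pattern also arises in 4b clone ST782, which lacks LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and repeating the PCR returns the same bands. First sequence those 31 isolates and assign serotypes by core-genome clustering with references of known serotype, or use full O and H serology. Confirm any patient isolates with that pattern likewise, then run the test on the corrected counts.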